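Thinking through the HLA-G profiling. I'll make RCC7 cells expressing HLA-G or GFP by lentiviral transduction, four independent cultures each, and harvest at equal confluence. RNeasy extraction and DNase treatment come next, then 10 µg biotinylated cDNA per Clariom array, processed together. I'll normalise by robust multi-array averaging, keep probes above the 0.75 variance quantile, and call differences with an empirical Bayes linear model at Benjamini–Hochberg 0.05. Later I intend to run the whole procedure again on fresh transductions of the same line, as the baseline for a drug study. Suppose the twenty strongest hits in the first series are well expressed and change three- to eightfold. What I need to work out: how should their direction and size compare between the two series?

Following a transcript from the cell, I see that the RNeasy column loses mainly small RNAs while retaining mRNA, and DNase removes genomic DNA that could add signal. Conversion to labelled cDNA and hybridisation favour some sequences, but each gene meets the same bias in both groups and both series. Normalisation may compress its fold change, again similarly each time.

Could the arrays or the thousands of tests manufacture my top hits? Noise for well-expressed genes is typically a few tenths of a log2 unit, whereas these changes span 1.6 to 3 units across four cultures per group. That is far too large for chance to be a likely explanation. The variance filter can disturb the empirical Bayes p-values, but it keeps large changes and does not alter their size.

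I also picked these twenty for being extreme, so some benefited from favourable noise, and fresh transductions may differ somewhat in HLA-G level. Both should shift the sizes only modestly.

I expect all or nearly all twenty to change in the same direction in the second series, again by roughly three- to eightfold, perhaps slightly less on average and with some reshuffling of rank. They should make a sound baseline for the drug study.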